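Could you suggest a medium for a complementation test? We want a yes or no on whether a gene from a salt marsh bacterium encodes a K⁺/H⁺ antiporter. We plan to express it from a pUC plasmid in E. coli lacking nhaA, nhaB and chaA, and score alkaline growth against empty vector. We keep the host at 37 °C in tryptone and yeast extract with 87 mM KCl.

A turbid tube tells you that the cells coped, but not how. When something else can do the work of a missing component, its absence barely shows. Annexin A2 on endothelial cells, for example, is clipped to nearly the same size by two proteases, so inhibiting either leaves a similar band and makes that enzyme seem irrelevant.

Your host also has a second means of coping. Added potassium helps it tolerate alkali, probably through remaining transporters such as MdtM. In your maintenance broth at pH 8.0, the empty-vector strain will grow, and a real antiporter will seem merely helpful. Going to pH 8.5 stops the control, but can stop true positives too.

So omit the KCl and stay at pH 8.0. Per litre, use 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid, titrated with Tris base. Add no NaCl, KOH or NaOH. The nutrients supply enough potassium for rescue. Preculture without KCl at pH 7.0 to an OD600 of 1.0, inoculate at 1%, and read after 24 hours at 37 °C. Accept the answer only if everything grows at pH 7.0 and, at pH 8.0, a known K⁺/H⁺ antiporter rescues while empty vector and a Na⁺(Li⁺)-only antiporter do not.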